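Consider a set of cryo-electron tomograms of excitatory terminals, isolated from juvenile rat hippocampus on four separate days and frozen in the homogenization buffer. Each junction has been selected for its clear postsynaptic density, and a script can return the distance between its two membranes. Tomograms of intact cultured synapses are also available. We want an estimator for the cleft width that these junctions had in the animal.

Begin with what homogenization does. The postsynaptic membrane either closes into a compartment, giving a synaptoneurosome, or survives as an open patch, giving a synaptosome. Adhesion keeps both attached, but attachment does not fix their separation.

Let W be the native width, S the sealed mean and O the open mean. Provisionally, expect W near 31 nm, S near 32 nm and O near 40 nm, about 30% above native. Vesicles and postsynaptic densities can look normal in both classes, so selecting on appearance leaves a mixture.

If a fraction f is open, the pooled mean is

M = (1 − f)S + fO = S + f(O − S) ≈ 32 + 8f nm.

Its error is therefore

M − W = (S − W) + f(O − S).

The second term can dominate, reaching about 6 nm when three quarters of the junctions are open. More tomograms will not shrink it. The procedure follows from removing that term and testing the other.

1. Obtain both classes from each homogenate by keeping the supernatant after 800 g for 10 minutes. Age, buffer and imaging conditions are then shared.
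2. Before running the script, trace each postsynaptic membrane through its volume and assign it to sealed, open or uncertain.
3. Fix the landmarks, since bilayer centers give values 4–5 nm larger than facing surfaces.
4. Report each class by itself. Within the sealed class f is zero, and the second term vanishes.
5. Calculate O − S for each day and see whether it repeats.
6. Test the first term by comparing S with the intact synapses. If they match, adopt S as the estimator. If both S and O depart from them, investigate buffers, tissue source and measurement settings.

The algebra is general, but the constants have narrow support, and purified terminals returned to saline may not widen. Substitute your own class means.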